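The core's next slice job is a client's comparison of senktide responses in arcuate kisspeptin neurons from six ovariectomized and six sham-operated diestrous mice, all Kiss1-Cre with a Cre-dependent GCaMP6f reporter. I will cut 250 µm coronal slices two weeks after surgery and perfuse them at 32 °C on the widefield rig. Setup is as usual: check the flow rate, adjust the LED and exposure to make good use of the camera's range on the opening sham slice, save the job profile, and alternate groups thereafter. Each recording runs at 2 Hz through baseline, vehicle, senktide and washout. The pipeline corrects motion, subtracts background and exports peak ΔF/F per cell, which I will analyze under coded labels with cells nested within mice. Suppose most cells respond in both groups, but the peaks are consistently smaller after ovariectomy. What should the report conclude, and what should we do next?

Smaller peaks would tempt me to report reduced NK3R responsiveness, but losing estradiol generally makes these neurons more active, so I need to be sure what the ratio is measuring. Higher Kiss1 expression should not itself raise GCaMP levels, assuming the usual reporter with a constitutive promoter. Alternating groups makes rig drift unlikely, and 2 Hz is ample for responses lasting tens of seconds.

The exposure worries me more, because I set it on a sham slice. If a sham cell rests at 25% of the camera's range and peaks at 80%, its ΔF/F is 2.2, ignoring background. An ovariectomized cell resting twice as bright hits the ceiling at 1.0, however strongly it responds. GCaMP6f is steep enough that roughly 50% more resting calcium could produce that doubling. Motion correction, background subtraction and averaging over each cell could then disguise clipped pixels as a smooth, smaller peak, and coded labels would not protect me.

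Even without clipping, that brighter cell reaching the same 80% would score only 0.6, and it would have less indicator range left. I don't know that the baselines differ, but a plausible difference is large enough to explain the whole result.

The report should say that most cells responded in both groups and that peak ΔF/F was lower after ovariectomy, without concluding that senktide sensitivity fell. Before sending it, I will count saturated pixels within cells in the raw peak frames, and compare background-subtracted baseline and absolute peak fluorescence by mouse, which the shared settings allow. Clipping concentrated in the ovariectomized group would invalidate the amplitude comparison, while brighter baselines with similar unclipped peaks would point toward higher resting activity. Only with comparable baselines and no clipping will I call it a smaller calcium response.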